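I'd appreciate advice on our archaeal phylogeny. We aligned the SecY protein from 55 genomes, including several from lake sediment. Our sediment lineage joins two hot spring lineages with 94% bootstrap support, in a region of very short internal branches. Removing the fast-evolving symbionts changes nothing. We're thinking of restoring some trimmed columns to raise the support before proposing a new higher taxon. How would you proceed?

Leave the extra columns for now, because more sites can reinforce a systematic error. Your three lineages may just have changed least, remaining together while quicker relatives attract each other. Dropping the symbionts leaves any moderate rate contrasts intact.

First, tally each sequence's unique substitutions at positions identical in all but one or two taxa. Next, make 100 random sequences with your alignment's length and mean residue frequencies. Analyze each separately with your data by parsimony, using 20 random addition orders, and note which tip or stem it joins. Frequent targets tend to be divergent.

Remove targets with at least 5% of attachments and go again, about four times. The cutoff is a rule of thumb, so use ranks once few taxa remain. Finish by rescoring just the slowest representative of each surviving lineage.

The deciding question is whether your three stay at the slow end, particularly if their sister comes next. If so, you cannot tell kinship from artifact, and the taxon should await other genes or shared indels. Otherwise, accept it provisionally, provided function doesn't predict it and model checks hold.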